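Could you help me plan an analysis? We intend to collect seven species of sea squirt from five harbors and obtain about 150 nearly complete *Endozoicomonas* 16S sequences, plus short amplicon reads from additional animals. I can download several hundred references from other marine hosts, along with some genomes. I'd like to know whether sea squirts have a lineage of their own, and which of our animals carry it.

Each sequence will come from a single 16S copy, and these bacteria can hold divergent copies in one genome. The branching is then an inference from that one gene. Even within one copy type, likelihood, parsimony and Bayesian trees of hundreds of sequences disagree pairwise on about two-thirds of their splits. The reason is unknown, but several host-specific clades withstand all three methods, so steps 4 and 5 matter most.

1. Assign your sequences and the references to copy types. Start by looking for diagnostic differences between copies from one genome or isolate.

2. Retain the dominant type and record the losses per host. About a third of database sequences will go, not all necessarily paralogs. This is meant to prevent grouping by copy, although its benefit is unproven.

3. Realign, including references from other hosts. References of at least 1,400 bases, MAFFT Q-INS-i, and the outgroups *Hahella* and *Zooshikella* will serve.

4. Build all three trees from that alignment. Use GTR with gamma rates for likelihood and 1,000 bootstraps for likelihood and parsimony, and check that the Bayesian runs converge.

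5. For each pair, calculate the relative Robinson-Foulds distance: the splits found in only one tree, divided by the summed split counts of both. Then make a strict consensus, retaining only clades common to all three. Expect it to be largely unresolved.

6. Assign the short reads last, after removing other copy types, using a naive Bayesian classifier at 80% confidence. Many reads, and most in some hosts, won't be assigned to the sea squirt clade. They may be other lineages or too uninformative, so don't assume an animal carries that clade alone.

Don't count on 16S to separate the symbionts of individual host species; if it can't, try genomes first. Report a clade as specific to sea squirts if it survives the consensus and contains only their sequences, from several species and harbors. If it collapses, report it as unresolved.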